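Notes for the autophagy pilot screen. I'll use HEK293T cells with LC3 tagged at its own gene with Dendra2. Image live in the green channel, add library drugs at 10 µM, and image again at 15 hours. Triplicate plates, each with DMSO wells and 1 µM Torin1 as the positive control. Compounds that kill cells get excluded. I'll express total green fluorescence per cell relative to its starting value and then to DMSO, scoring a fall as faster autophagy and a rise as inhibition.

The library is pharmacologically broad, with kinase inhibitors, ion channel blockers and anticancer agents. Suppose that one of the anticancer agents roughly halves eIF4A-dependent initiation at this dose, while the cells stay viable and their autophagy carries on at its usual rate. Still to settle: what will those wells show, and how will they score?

Before dosing, each cell holds its green signal steady by making Dendra2-LC3 as fast as degradation and growth remove it. Within minutes of the drug entering, ribosome loading slows on most capped messages. The tagged LC3 transcript depends on the same initiation machinery, so its output probably falls too. Autophagosomes meanwhile keep delivering reporter to lysosomes at the usual rate. Once the protein already made has matured, the cell loses fluorescence faster than it replaces it, and this continues for the rest of the 15 hours.

The size of the fall depends on turnover. With a rough reporter half-life of 8 hours and synthesis halved, the pool heads towards half its starting level and covers about three quarters of that distance by the second image. That leaves roughly 60 to 65% of the initial signal. Even with a 24 hour half-life, the loss would be around 15 to 20%.

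Two things could soften this. The cell also grows and divides more slowly, so it dilutes the reporter less, but dilution at roughly 0.03 per hour is well below degradation at roughly 0.09 per hour, and the offset is only a few points. LC3 messages could also be less dependent on eIF4A than average, or be induced by stress, but they would have to restore nearly all of the lost synthesis to hide the effect. That is unlikely to be complete. The cell remains alive, so the toxicity filter passes it, and neither normalisation separates synthesis from removal.

Those wells should therefore dim to roughly 60 to 75% of DMSO, resemble the Torin1 wells in direction, and score falsely as faster autophagy. The remedy is to photoconvert Dendra2 before dosing and follow the loss of red signal, which new synthesis cannot replenish, integrating across the population to allow for division. This compound should then show the same decay as DMSO, whereas a true enhancer will give faster, bafilomycin-sensitive loss.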